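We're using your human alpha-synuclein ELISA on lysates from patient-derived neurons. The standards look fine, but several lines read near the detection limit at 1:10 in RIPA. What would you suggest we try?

Try a more concentrated lysate with less harsh detergent. Most likely there is too little alpha-synuclein per well, though RIPA's SDS and deoxycholate can also suppress binding.

- First, spike standard into a low sample, 1:10 RIPA and plain diluent. Recovery of 80 to 120% points to low input, while poor recovery indicates interference.
- If recovery is good, try 1:2 and 1:5, with matching RIPA in the standards.
- If it is poor, lyse in 1% Triton or NP-40 buffer with protease inhibitors, aiming for 1 to 2 mg/mL, and load equal protein.

Immature or neuron-poor cultures express less, so compare a marker such as synapsin. If lines stay low, check by western blot, fixing the membrane in 0.4% paraformaldehyde for 30 minutes to retain alpha-synuclein.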